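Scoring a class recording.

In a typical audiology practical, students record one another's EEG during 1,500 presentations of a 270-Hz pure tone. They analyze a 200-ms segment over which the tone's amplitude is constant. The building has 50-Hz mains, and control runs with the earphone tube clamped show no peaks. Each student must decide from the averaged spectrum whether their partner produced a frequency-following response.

A hasty score that credited peaks on either side of 270 Hz would mistake noise for a response. Flanking frequencies deserve testing when a tone is amplitude-modulated, because it then contains sidebands at the carrier plus and minus the modulation rate, and a healthy listener may respond detectably only there. This tone has constant amplitude, so it has no sidebands.

Test 270 Hz alone, as usual. Divide its power by the mean of 20 nearby bins, avoiding mains harmonics. A ratio above 3.23 passes F(2, 40) at 0.05. Otherwise, report "not detected."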